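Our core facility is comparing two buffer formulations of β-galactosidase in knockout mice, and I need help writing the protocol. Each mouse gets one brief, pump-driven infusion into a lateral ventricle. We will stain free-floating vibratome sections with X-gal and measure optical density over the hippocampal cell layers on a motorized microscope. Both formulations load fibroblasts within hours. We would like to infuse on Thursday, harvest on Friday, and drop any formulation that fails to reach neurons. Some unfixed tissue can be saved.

The density you measure over a cell layer comes from enzyme that has travelled from the ventricle and built up in those cells before harvest. Fibroblasts in a dish skip the journey, so their speed is a poor guide. In the brain, activity is mostly perivascular for a day and becomes visible in hippocampal neurons at roughly two days. A brief infusion is still a single dose, and a Friday harvest could lead you to discard two working formulations.

First, set the main harvest at 48 hours for both arms, for example by infusing on Monday and collecting on Wednesday. This change matters more than any other.

Second, put any further animals from each arm at 72 to 96 hours. This is a precaution against slower arrival and is not a proven optimum. Skip day one unless you also want to map the route or onset.

Third, estimate what the wait costs using 2^(−t/H), the fraction of internalized activity left after time t with half-life H. At the fibroblast figure of about nine days, around 86% remains after two days and 73% after four. The neuronal figure may differ, but the loss is probably modest.

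Fourth, outline neuronal layers, including CA3, and measure vessels separately so that their color cannot inflate the neuronal reading. Stain wild-type sections alongside for the normal pattern and untreated knockouts for background.

Fifth, if a formulation gives blue vessels and pale neurons, test it at a later time before dropping it or raising its dose.

Sixth, Western blot the saved tissue. Lysosomes trim the precursor by about 20 kDa, so a predominantly smaller band supports lysosomal delivery, although it cannot tell you in which cells.

The evidence for this timing is narrow and qualitative, and the peak is unknown. Comparing your two harvests will show whether the signal is still rising.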